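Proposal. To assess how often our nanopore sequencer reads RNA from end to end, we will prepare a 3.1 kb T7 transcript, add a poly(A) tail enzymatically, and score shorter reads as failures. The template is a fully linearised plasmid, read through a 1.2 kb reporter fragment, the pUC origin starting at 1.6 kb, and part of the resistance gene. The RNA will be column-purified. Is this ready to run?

Review. The score assumes that every input molecule is complete, yet much of the template is vector machinery. Sequence never meant for transcription can interrupt it, and the resulting fragments are easily blamed on a later step.

Here the polymerase must traverse a pUC origin, which can end roughly half of T7 transcripts, probably because part of it acts like a terminator. The fraction may differ with orientation and reaction conditions. Those shorter RNAs would survive the column, receive tails and be sequenced, so the instrument would be charged with failures on molecules that it had read perfectly.

Please revise the template to exclude the origin from the transcript. Either cut before 1.6 kb and accept a shorter standard, or insert at least 1.5 kb more DNA ahead of the origin and end the template at 3.1 kb. Before committing a flow cell, examine a small DNase-treated reaction on a denaturing gel, which should show one band.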